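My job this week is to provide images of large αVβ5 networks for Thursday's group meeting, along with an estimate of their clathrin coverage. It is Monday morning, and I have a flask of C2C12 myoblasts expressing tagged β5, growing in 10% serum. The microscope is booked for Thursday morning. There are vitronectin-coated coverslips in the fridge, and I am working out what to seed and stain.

Images of large networks come from roughly ten-day cultures on vitronectin, but from one-to-three-day cultures on fibrillar collagen I. My ready-made coverslips would probably be too slow. I will neutralize collagen on ice, spread it very thinly, polymerize it at 37 °C for 30 minutes, seed today and fix on Wednesday. Evidence for the speed difference is mostly visual, so I will run vitronectin alongside. Because networks mostly lack clathrin, I will outline them using β5 and stonin1, then divide the clathrin-positive area inside by the total network area.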